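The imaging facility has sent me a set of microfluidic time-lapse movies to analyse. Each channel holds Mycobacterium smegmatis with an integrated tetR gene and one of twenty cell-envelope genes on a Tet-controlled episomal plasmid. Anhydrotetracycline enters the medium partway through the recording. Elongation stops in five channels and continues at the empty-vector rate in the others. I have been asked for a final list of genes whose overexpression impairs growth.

However precisely I measure elongation, I am measuring cells that still make TetR. If induction leaves the promoter partly repressed, an inhibitory protein could stay below its threshold and produce a perfectly normal movie. Perfusing more inducer or lowering TetR would not settle the matter.

Before finalising anything, I need to electroporate equal amounts of all twenty plasmids into a single batch of cells without TetR. My controls will be empty vector, a known inhibitor and no DNA. I will also put those preparations into the uninduced imaging strain to establish that the DNA transforms well.

For each host, I will express colonies per microgram as a fraction of the empty-vector yield. Inhibitors should fall to around a thousandth or less without TetR, while a tenth proves little. I will begin with 0.01 as the boundary and check it against independent repeats, since it is not broadly validated.

Anything reproducibly positive by imaging or transformation joins the list. The rest are negative at the expression achieved only if their repressor-free transformants arise and grow normally, with promoter and insert confirmed by sequencing.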